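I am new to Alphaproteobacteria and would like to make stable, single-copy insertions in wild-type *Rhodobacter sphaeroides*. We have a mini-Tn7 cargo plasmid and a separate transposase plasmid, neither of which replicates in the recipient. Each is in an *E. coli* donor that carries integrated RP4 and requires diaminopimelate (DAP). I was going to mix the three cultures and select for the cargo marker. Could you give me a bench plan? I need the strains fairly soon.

Make two changes, because that mixture can give no colonies in this host. Include a conjugal helper strain from the first attempt, even though your donors already encode transfer functions. In parallel, build a recipient that makes transposase before the cargo arrives. The helper's mechanism is unknown, while pre-expression probably works because brief expression from a suicide plasmid is limiting.

1. Obtain a DAP-requiring strain carrying an RP4 helper plasmid such as pEVS104.
2. Wash all four cultures and adjust them to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g and spot on antibiotic-free agar with DAP. Mate at 30°C, setting up several spots for four hours and several overnight. These conditions come from *Novosphingobium*, so they are starting points.
4. Resuspend each spot in 1 mL. Plate dilutions and the concentrated remainder on selective Sistrom's medium without DAP. Count viable recipients on the same medium without antibiotic.
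5. Divide resistant CFU by total recipient CFU. Multiply this frequency by the recipients you will plate to predict later yields.
6. Meanwhile, introduce a replicating pBBR1 plasmid that constitutively expresses tnsABCD. Grow this recipient under selection, for example 25 µg/mL spectinomycin if that is its marker, and mate in the transposon, keeping the helper.
7. Cure the resulting integrants by growing them without selection for 24 hours and patching twenty colonies for marker loss. Expect about a third to be cured.
8. Confirm the glmS junction by PCR and measure cargo expression. Prefer a near-consensus σ70 promoter, since lac is reportedly inactive here.
9. Compare growth with the parent, as integrants may do slightly worse in minimal medium.

These recommendations rest on limited evidence. A spot without helper will show how much it contributes in your hands.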